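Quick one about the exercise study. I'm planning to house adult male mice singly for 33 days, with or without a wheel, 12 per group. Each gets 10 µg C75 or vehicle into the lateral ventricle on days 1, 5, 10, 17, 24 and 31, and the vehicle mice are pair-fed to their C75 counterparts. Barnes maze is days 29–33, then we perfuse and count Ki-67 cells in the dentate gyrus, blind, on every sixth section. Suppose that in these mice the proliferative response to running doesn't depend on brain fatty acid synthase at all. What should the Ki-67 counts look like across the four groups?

Ki-67 marks cells that are cycling around the time of perfusion, so I am mostly reading the last few days of the experiment. What could lower that signal in C75 runners if fatty acid synthase were irrelevant?

My first thought is that they might run less. Central C75 suppresses feeding and can reduce activity, and pair-feeding matches only the food. To erase the response, though, it would have to remove much of the running stimulus. I would expect each dose to disturb roughly a day or two, leaving most nights intact, and even partial running stimulates proliferation. The day 31 dose could trim the final count, but abolition seems unlikely. Logging nightly wheel revolutions would show whether this matters.

I also wonder whether underfeeding or off-target toxicity could lower proliferation generally. Pair-feeding covers the former, and the latter should show in sedentary C75 mice. It would hide the running response only if it were severe, which I have no particular reason to expect with spaced doses.

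I would therefore expect two low groups and two high ones. Sedentary vehicle and sedentary C75 mice should be similar, and both running groups should exceed them by a similar proportion, as a rough estimate 1.3- to 2-fold, since the proliferative response tends to ease after weeks of running. C75 runners might sit slightly lower, but there should be a running effect under both treatments and little or no running-by-drug interaction.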